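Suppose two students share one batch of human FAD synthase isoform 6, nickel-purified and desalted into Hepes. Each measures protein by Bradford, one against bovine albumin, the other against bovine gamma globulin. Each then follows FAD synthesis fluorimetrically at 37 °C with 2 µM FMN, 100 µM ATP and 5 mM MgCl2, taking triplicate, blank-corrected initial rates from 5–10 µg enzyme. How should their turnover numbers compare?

Let's imagine that our students get clean blanks, tight triplicates and excellent standard curves, yet disagree. Working backwards, we have turnover number as rate divided by enzyme amount. Could inactive enzyme or FMN depletion explain the gap? They share a batch and measure initial rates under the same conditions, so those effects should largely cancel.

That leaves the denominator. Coomassie responds to protein composition, especially arginine and other basic residues, and gamma globulin gives only roughly 50–70% as much colour per microgram as albumin. The same enzyme absorbance therefore reads as more protein against globulin. None of our controls can see this, and with these standards we should expect it. An aliquot assigned 5 µg against albumin might be assigned about 8 µg against globulin, while making exactly as much FAD.

We should expect the albumin student's turnover number to be roughly 1.5 to 2 times the globulin student's. Neither is necessarily correct, because the enzyme's own dye response is unknown. We can reconcile them by running both standards together, then get a better absolute concentration by amino acid analysis, or by absorbance at 280 nm using the sequence-derived extinction coefficient and correcting for any bound flavin.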